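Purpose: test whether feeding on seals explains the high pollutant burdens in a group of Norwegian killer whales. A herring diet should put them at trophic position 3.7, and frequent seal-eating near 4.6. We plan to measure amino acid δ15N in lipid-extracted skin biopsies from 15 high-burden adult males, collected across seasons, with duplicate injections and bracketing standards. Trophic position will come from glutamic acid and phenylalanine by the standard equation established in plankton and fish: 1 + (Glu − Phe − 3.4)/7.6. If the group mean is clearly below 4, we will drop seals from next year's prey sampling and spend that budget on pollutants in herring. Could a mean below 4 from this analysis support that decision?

The decision requires that whales which often eat seals would reliably score above 4. Duplicate injections and bracketing standards address analytical error, seasonal sampling reduces the chance of missing periodic seal-eating, and phenylalanine largely accounts for the food web's baseline. High-burden males are also the relevant animals to test.

That leaves the equation, which assumes that every trophic step widens the gap between glutamic acid and phenylalanine by 7.6‰. This value reflects nitrogen handling in plankton and fish, whose main nitrogen waste is ammonia. Seals and whales excrete urea and eat protein-rich prey closely matching their amino acid needs. Both features give reason to expect less enrichment per step, and a seal-eating whale has two such steps in its food chain. Measurements in cetaceans have, however, given mixed results across labs.

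The margin is small enough for this to matter. The stated positions put herring at 2.7, corresponding to a gap of about 16.3‰. A calculated position of 4 requires 26.2‰. Whales truly at 4.6 are 1.9 steps above herring, so they would score below 4 whenever those steps averaged less than about 5.2‰. At an illustrative 4‰, they would score 3.7, exactly the value expected for a herring diet. The true enrichment in these whales is unmeasured, but such a shortfall is plausible, and all 15 would share the bias. Replication would simply tighten the interval around the wrong value.

A mean below 4 from this equation therefore could not support dropping seals, because either diet could produce it. Keep seals in next year's sampling, and interpret the whale values only after calibration against identically analysed skin from killer whales with independently known fish and mammal diets.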